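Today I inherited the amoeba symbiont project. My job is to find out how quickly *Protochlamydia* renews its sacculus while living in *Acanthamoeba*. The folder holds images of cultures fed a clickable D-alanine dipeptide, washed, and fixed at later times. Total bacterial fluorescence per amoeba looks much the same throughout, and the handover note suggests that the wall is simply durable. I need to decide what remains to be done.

Wall fluorescence reflects label entering as well as leaving, and retained probe can keep entering after washes, even against unlabeled dipeptide. I therefore need a reversible blocker that demonstrably prevents labeling here. MP265 is only a candidate, since the evidence comes from *Chlamydia* and its narrow ring. I'll compare signal per amoeba with and without the blocker, withdraw it from some wells after an hour, and check 30 and 60 minutes later without new probe. Fading followed by recovery would expose hidden turnover. Persistence under the block would support a durable sacculus.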